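At mass 300, ions less than about a thousandth of a dalton apart can form one smooth peak even on a high-resolution spectrometer. In dissolved organic matter, chlorine- or phosphorus-bearing compounds may thus be credited to a sulfur formula, and software that excludes those elements never objects.

Our blotting users face something comparable. Unreduced leaf extracts can show nonspecific antibody signal near 50 kDa, probably on Rubisco, just where a disulfide-linked complex might run. Nobody knows why, but reductant removes it, completing the disguise. In both cases, a shared position lends an unwanted species the expected identity.

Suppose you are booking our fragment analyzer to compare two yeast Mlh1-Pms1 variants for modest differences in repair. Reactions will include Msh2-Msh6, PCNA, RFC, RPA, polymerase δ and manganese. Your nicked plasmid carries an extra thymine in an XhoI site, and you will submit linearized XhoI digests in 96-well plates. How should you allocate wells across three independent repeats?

The allocation depends on what your peaks contain. Like the merged ions or the blot band, a fragment peak may have a second contributor, and replication would only measure the inflated total more precisely. A variant that nicks more could appear to repair more.

With PstI, this route is established: the enzyme nicks the insertion-free strand of an unrepaired extra-thymine site, and an adjacent Mlh1-Pms1 nick opposite generates fragments without synthesis. For XhoI it is only a suspicion. Before booking, digest supercoiled substrate with XhoI alone and look for nicked circles.

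If they appear, reserve three wells per variant per repeat, eighteen altogether. Use one for the complete reaction and one, to be subtracted, lacking polymerase but retaining Msh2-Msh6 and everything else. Don't use an Msh2-Msh6 omission as the blank, since increased strand displacement can exaggerate background. Give the third well to mispair-binding-defective Msh2-Msh6(F337A), to test mispair dependence.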